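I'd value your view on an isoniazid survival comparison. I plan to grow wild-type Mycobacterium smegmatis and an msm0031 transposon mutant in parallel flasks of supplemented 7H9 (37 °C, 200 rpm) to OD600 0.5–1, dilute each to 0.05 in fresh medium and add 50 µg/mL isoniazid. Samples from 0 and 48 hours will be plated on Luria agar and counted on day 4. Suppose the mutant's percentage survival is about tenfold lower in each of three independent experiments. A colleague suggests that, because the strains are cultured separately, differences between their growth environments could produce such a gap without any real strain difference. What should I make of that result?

I start by picturing a cell in either flask. It is growing in the same medium, at the same temperature and shaking speed, and at OD600 0.5–1 it should still have nutrients and be dividing. It is then diluted ten- to twentyfold into fresh medium, which removes most of whatever was distinctive about its flask. Isoniazid enters, KatG activates it, and mycolic acid synthesis stalls while the cell is still trying to grow. That is the state I want to compare.

Could its history change its odds tenfold? A starved or oxygen-limited cell can be much more tolerant, so a stationary wild-type culture set against an exponential mutant could do it. Here, though, both are harvested in the same growth window. Small differences in aeration or harvest density could shift survival somewhat, but they would have to be large and favour the wild type by a similar amount on three separate occasions. I see nothing in the procedure that would do that. If the mutant consistently reaches a different physiological state under the same conditions, that is itself a strain difference.

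I then follow a survivor onto Luria agar, where the drug diffuses away and the cell repairs its envelope before dividing. A mutant that recovered very slowly might be missed on day 4, but nine in ten of its colonies would have to remain invisible to explain the gap. That seems unlikely without an obvious crop of pinpoint colonies, and keeping the plates a few more days would reveal it.

I would take the result as a real strain difference: the mutant survives 48 hours of this isoniazid exposure about tenfold less well. Separate flasks are not a persuasive alternative explanation. To attribute the defect to msm0031 itself, I would next restore the gene and look for rescue.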